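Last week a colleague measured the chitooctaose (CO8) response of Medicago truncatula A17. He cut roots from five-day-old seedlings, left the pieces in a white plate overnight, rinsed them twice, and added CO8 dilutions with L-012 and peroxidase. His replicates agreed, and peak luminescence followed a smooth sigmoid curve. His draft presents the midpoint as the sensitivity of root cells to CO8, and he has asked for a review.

The curve reflects both how well the cells sense CO8 and how quickly the tissue destroys it. Medicago root chitinases can remove about half within 10 minutes, leaving weaker elicitors and making the cells look less sensitive. Agreement among replicates cannot reveal this, and rinsed roots can still retain and secrete enzymes.

He should repeat the assay with acetazolamide, which inhibits chitinases. It slows CO8 loss, enlarges the oxidative burst, and lets calcium oscillations begin sooner and at lower doses.

1. Rest 5 mm segments overnight in 200 µL water per well.
2. Exchange the water for 1 mM acetazolamide and wait 30 minutes. Give parallel wells solvent alone. Aim for 0.1% DMSO throughout, confirm that the compound dissolves, and match pH.
3. Replace the liquid with 200 µL containing CO8, 10 µg/mL horseradish peroxidase and 0.5 mM L-012. Include 1 mM acetazolamide again in the pretreated wells. This is the essential step, because CO8 needs protection while it touches the roots.
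4. In both series, include CO8-free blanks and span about 0.1 nM to 10 µM, adjusting until both plateaus appear.
5. Record at once for 40 minutes, and subtract each series' own blank.
6. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the Hill slope. Allow separate maxima and report both EC50 values.
7. Sample the bath over time under both conditions. Follow CO8 by MALDI-TOF mass spectrometry in a 2,5-dihydroxybenzoic acid matrix, and inspect the stock for shorter oligomers.
8. Test the inhibitor on flg22 responses and on peroxide luminescence without tissue. It also inhibits carbonic anhydrases, and changes in these controls suggest effects beyond protecting CO8.

How far this EC50 will move is not established, so he needs both curves. The inhibited estimate should be closer to cellular sensitivity, but remains apparent because some breakdown continues. His original curve still describes the root's natural response, including degradation.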